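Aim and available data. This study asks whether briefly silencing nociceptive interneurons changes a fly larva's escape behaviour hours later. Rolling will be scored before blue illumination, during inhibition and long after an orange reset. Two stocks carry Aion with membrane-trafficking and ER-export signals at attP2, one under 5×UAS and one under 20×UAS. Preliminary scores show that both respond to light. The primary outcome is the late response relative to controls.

Line selection will precede outcome analysis. We will default to 5×UAS, because improved trafficking lowers the expression required, and 20×UAS can impair nociception before activation. Such a deficit could be mistaken for a lasting consequence of silencing. Light responsiveness will therefore not qualify a stock. Dark-reared, retinal-fed larvae must first match parental and no-retinal controls. Failure will prompt a search for light leaks and lower expression. We will increase expression only if a normal baseline accompanies inadequate inhibition. Because the evidence covers just one circuit, both stocks will be tested.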